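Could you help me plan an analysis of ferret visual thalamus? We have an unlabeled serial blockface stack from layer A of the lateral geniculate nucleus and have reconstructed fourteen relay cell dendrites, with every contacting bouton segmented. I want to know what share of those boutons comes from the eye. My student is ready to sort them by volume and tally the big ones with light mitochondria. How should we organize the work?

That tally could include interneurons. Their vesicle-filled dendritic terminals, called F2 boutons, resemble retinal boutons in volume and can have pale or ambiguous mitochondria. Blockface images may not resolve their flattened vesicles and symmetric synapses, so put most of your effort into steps 2 and 3.

1. Score mitochondria across consecutive sections as pale, dark, ambiguous or absent. Drop the volume cutoff, which would discard small retinal boutons. Keep boutons without mitochondria in the total and inspect their parent axons, which usually contain dark ones.
2. Search the entire surface of each pale or ambiguous bouton. If it both makes and receives synapses, classify it as F2.
3. Trace the remaining candidates back. A parent dendrite with presynaptic sites indicates an interneuron, while an axon with consistently pale mitochondria supports retinal origin. Leave truncated or unclear cases unresolved.
4. Report the putative retinal fraction as R/N to (R+U)/N, where N counts all boutons, R the candidates passing both checks and U the unresolved ones. This range covers classification uncertainty only. State how many pale boutons were F2.
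5. Break the results down by branch order and dendrite type. Expect the greatest risk of overcounting at triads, where a retinal bouton contacts both a relay dendrite and an F2 bouton that also contacts that dendrite.
6. Revisit those triads. Wherever one supposedly retinal bouton receives a synapse from another, the recipient is probably F2.

This advice rests on limited mouse material without tracer confirmation, and results differ between labs, so it may not hold in ferret. Have your student score confirmed interneuron terminals blind to see how often they look retinal with your staining, and do not borrow a correction factor.

If you present counts before screening, call the pale boutons putatively retinal and say that they may include interneuron dendritic terminals.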